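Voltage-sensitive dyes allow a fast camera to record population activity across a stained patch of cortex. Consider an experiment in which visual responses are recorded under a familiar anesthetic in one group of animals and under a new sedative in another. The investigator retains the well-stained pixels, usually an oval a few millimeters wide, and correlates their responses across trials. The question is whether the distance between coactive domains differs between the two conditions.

The essential step is to analyze a featureless copy of every preparation. Assign the same correlation to all retained pixels, keep the animal's own outline, and estimate the spacing of this image. The result is that animal's null wavelength.

This is necessary because a wavelet search selects a best wavelength for any input. If sedation makes the whole field respond together, the main remaining contrast is the rim of the stained oval. Ovals of similar size can yield tightly grouped estimates, and a direct comparison of conditions may mistake them for widened domains. Evidence for this effect comes from limited calcium imaging work, so its size with dyes must be found by running the null.

The full procedure has five parts.

1. Examine broadly filtered maps, passing about 0.05–3.2 mm, as narrow bands can impose a rhythm. Repeating domains produce a trough and a second peak in correlation against distance.
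2. Apply Morlet wavelets (k = 7, 24 orientations, 0.005 mm steps around the expected spacing) to maps from a seed grid. Take each animal's mean best local wavelength.
3. Process the featureless copies identically. Where mean subtraction would erase them, use a smooth, nonrepeating decay with matched noise.
4. Within each condition, test measured against null wavelengths, paired by animal. Give both values and a confidence interval for the difference.
5. Crop plainly modular maps with the sedated group's outlines. An unchanged spacing shows that the stained areas were adequate.

A difference between conditions counts as a difference in spacing only when both show repeating domains and separate from their nulls. For a condition that fails, spacing is reported as not established. Domains could still be concealed by shared activity, match the null by coincidence or emerge in spontaneous activity. Because the camera pools cells, confirming widespread coactivation requires two-photon recordings showing high correlations for both near pairs (under 100 µm) and distant pairs (300–400 µm).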